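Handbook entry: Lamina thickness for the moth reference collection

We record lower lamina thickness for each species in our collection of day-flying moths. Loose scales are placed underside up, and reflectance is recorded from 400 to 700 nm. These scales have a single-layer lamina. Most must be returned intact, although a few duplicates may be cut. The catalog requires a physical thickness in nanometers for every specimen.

In butterflies, lamina peaks and troughs tend to lie 40–80 nm redder than sectioned thickness predicts at an index of 1.56, so spectral fits run 20–25 nm too thick. Neither tilt nor metal coating accounts for this. Findings vary between labs, and moths need their own check.

1. Fit each spectrum as a film in air, with maxima at λ = 2nd·cosθ/(m + ½), for index n, thickness d, internal angle θ and integer m. Include the illumination cone, because it shortens wavelengths.
2. Subtract 20–25 nm provisionally, because the catalog needs physical thickness. A fit of 240 nm becomes 215–220 nm.
3. Section duplicates of several thicknesses after recording their spectra, to obtain an independent reference. Take at least twelve edge-on readings across three scales per sample, separating cover and ground scales.
4. Fit your own thickness offset and verify it on withheld specimens. Use it in place of the provisional value, which comes mainly from one setup.
5. Flag thicknesses outside 90–260 nm, since the starting correction does not cover them.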